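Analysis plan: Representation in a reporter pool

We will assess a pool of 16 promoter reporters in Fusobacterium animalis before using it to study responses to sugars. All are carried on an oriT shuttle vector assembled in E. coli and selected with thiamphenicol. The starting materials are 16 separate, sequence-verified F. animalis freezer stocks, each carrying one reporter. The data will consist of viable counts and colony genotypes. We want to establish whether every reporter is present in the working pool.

Constructs are easily lost when a pool must first be mated into F. animalis, since only 10^-8 to 10^-7 of untreated recipients become transconjugants. That situation calls for billions of cells and a trial of recipient pretreatment with 12% ethanol for 15 minutes, followed by washing. Our stocks already carry their plasmids, so this work has no transfer bottleneck. We will use standard pooling and sampling without pretreatment.

Each stock will be revived anaerobically under selection, and the cultures will be combined at equal optical density, with viable counts to check the inputs. We will prepare three pools independently and plate dilutions of each.

Seeing all k equally abundant members with 95% probability requires about k × ln(20k) colonies, or roughly 92 for 16 reporters. We will genotype 144 randomly chosen colonies per pool to allow for modest imbalance, and report each reporter's share with a binomial confidence interval. A pool will pass if all 16 are detected. Any missing reporter will be sought by specific PCR, and the pool will be remixed if necessary.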